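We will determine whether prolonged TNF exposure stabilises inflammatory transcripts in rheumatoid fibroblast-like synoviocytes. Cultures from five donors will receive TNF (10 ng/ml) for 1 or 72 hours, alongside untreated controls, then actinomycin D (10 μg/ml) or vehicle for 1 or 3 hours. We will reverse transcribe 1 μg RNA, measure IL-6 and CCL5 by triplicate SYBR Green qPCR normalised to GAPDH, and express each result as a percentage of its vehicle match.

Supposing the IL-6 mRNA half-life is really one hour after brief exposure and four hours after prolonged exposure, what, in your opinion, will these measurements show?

Our qPCR responds to how much IL-6 message is present relative to GAPDH, so let's draw the decay first. A one-hour half-life leaves 50% after one hour and 12.5% after three. A four-hour half-life leaves 84% and 59%.

Now we ask what else moves the ratio. The vehicle cells keep transcribing. At 72 hours they should be near a plateau, but at one hour their IL-6 is probably still rising. In a rough model with constant transcription from TNF addition, the early vehicle pool grows 1.5-fold over the next hour and 1.9-fold over three, lowering our readings to about 33% and 7%. This widens the real difference. To erase it, the early vehicle level would have to fall nearly fivefold during the chase, which is unlikely in synoviocytes with TNF still present.

What if there were no stabilisation? With a one-hour half-life throughout, we would see about 7% versus 12.5% at three hours, far short of 59% in the late group. A transcript that was always long-lived could give a larger false gap, so a sample taken at actinomycin addition is needed to establish the early half-life.

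GAPDH also decays during the block, which raises the apparent percentage remaining. Its half-life is usually long compared with this chase, however, and the effect should be modest and similar in both groups.

We should therefore see clearly more IL-6 mRNA remaining after prolonged TNF: roughly 85% and 60% at one and three hours, against roughly 30 to 50% and 5 to 13% after brief exposure. The measurements will show the stabilisation, probably somewhat exaggerated, so we should calculate any quoted half-lives against time zero. The supposed IL-6 values do not tell us how CCL5 will behave.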